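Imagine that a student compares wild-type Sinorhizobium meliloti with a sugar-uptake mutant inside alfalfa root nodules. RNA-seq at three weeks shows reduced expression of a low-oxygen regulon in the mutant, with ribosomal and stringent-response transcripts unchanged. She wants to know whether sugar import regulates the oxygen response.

A quick yes could mistake a general induction failure for specific regulation.

**Why aren't the unchanged transcripts enough?** An uptake mutant inside host cells can keep those transcripts normal while losing its ability to induce genes, so hers needs testing.

**What should she do?** She should give both strains an unrelated inducible reporter, verify it in culture, and induce it in young and three-week nodules alongside vehicle controls.

**How should she decide?** If both respond at three weeks, she can explore regulation or nodule conditions. If the mutant alone stops responding, she should call the defect general.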